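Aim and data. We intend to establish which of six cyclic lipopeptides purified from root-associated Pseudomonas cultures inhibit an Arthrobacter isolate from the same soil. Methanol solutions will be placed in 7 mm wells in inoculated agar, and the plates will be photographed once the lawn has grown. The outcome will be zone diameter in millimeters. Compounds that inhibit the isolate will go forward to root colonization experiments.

Dosing. Each compound will be diluted from a single stock to 0.05, 0.5, 5, 50 and 100 µg per well. Every well will receive 50 µL, with three replicates and a solvent control, and both mass and concentration will be logged. A maximum-dose screen is inadequate because a known cyclic depsipeptide loses its zone entirely at ten times its most effective dose. That loss is unexplained, and whether our compounds share it is unknown. A single small dose could also miss activity by supplying too little.

Analysis. Increasing or plateauing responses will receive standard analysis within the tested range. Wherever a lower dose outperforms a higher one, we will add intermediate doses to define both edges of the active range. High-dose blanks will be rerun on a plate that also carries an active dilution of that stock, to exclude stock or lawn failure. We will report the lowest active, best and highest active doses, with no rising or saturating fit across the decline.

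Decision. Reproducible inhibition at any dose, beyond the solvent control, will advance a compound. Only those blank throughout will be listed as inactive under the tested conditions.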